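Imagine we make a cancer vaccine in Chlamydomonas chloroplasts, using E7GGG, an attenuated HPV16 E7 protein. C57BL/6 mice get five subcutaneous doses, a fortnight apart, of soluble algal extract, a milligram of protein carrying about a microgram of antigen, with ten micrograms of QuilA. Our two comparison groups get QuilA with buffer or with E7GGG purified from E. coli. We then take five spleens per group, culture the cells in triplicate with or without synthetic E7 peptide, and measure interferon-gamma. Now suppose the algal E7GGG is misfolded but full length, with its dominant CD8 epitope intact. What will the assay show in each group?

We first ask what CD8 T cells actually recognise. Dendritic cells cut the antigen into short peptides, and in C57BL/6 mice the dominant one, E7 residues 49–57, is displayed on H-2Db. This requires the right sequence but no native fold. QuilA promotes the necessary cross-presentation, so five doses of our misfolded protein should prime and expand these cells, and a synthetic peptide covering the epitope will recall them.

We might wonder about the thousandfold excess of algal protein, which could stimulate innate immunity and will prime T cells of its own. To mimic an E7 response, however, those cells would have to recognise the E7 peptide, which is very unlikely. We add no algal material to the cultures, and any lingering general activation appears in the wells without peptide, which we subtract. The extract could alter the size of a true E7 response, so we would not read a small difference between vaccines as a difference in antigen quality, but it cannot supply the specificity.

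We therefore expect little interferon-gamma without peptide in any group, and no increase with peptide in the mice given QuilA and buffer. Spleen cells from mice given purified E. coli E7GGG will show a clear peptide-dependent rise, and so will those from mice given the algal extract, despite the misfolding.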